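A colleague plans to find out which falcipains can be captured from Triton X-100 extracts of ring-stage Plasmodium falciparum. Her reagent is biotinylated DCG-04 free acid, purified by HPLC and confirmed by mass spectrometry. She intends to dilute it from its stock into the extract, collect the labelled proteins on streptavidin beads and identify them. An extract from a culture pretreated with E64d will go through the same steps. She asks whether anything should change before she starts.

The plan is sound. A reviewer might think of adding a base treatment, because a related experiment needs one. Standard Cy5-DCG-04 is an ethyl ester, and in Triton extracts of ring-stage parasites it labels a number of proteins, only a few of which are active cysteine proteases. An hour in 10 mM NaOH and 10% DMSO makes that labelling more specific. Conversion of the ester to the acid is the likely reason, although the base might instead destroy a reactive impurity.

Neither explanation gives her a reason to treat this reagent. It is already the free acid, so there is no ester to hydrolyse, and it has been purified and its identity confirmed. Purified biotinylated DCG-04 acid captures falcipains 1, 2 and 3 from ring-stage extracts, and pretreating the cultures with E64d eliminates those bands.

Her inhibitor control is worth keeping, because recovery on beads does not by itself show that a protein is an active protease. She should dilute the probe directly, run the pulldown as planned and count the proteins that E64d removes.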